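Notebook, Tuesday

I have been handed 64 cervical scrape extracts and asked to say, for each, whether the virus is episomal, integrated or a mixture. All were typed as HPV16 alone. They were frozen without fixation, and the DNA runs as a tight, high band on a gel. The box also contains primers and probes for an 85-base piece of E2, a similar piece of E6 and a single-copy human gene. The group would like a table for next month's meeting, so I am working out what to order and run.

A quick E2/E6 table would say "episomal" for every integrant that happened to keep those 85 bases. The circle can open in E1, elsewhere in E2 or in the late genes without touching my target. I could overlook around one integration in four, and scattering more short assays over E1 and E2 would still leave most positions unwatched.

What I need is nearly continuous coverage. I will order HPV16 primers and hydrolysis probes for five amplicons, each 1–2 kb, across E1, E2, E4/E5, L2 and L1. The short E6 assay must go too, because against it ordinary shearing would make long tiles look depleted. My E6/E7 reference will be about as long as the tiles.

Each target gets separate wells and its own dilution curve. I will allow extra extension time and check efficiencies before spending samples.

For each extract I will work out five tile-to-reference ratios and call the smallest R. If four were 1.0 and one were 0.6, their mean of 0.92 would bury the break. My starting categories are integrated below 0.1, mixed from 0.1 to 0.9, and presumed episomal above that. Those boundaries need ratio variation of only a few percent, so I will put intact controls through the same handling several times and move the top boundary down if they dip below it.

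The table also needs a load column, which is twice the E6/E7 count over the human gene count. Beyond about 40 copies per cell, I will mark negatives as uncertain because episomes can swamp an integrant.

Finally, I will send some extracts for junction sequencing and see whether the breaks sit in the low tiles. If ligation-mediated PCR finds nothing, I will retry with fresh DNA and a different enzyme before rejecting my call. My footnote will say that complete tandem insertions can escape detection, deleted circles can mimic integration, and a negative does not exclude precancer.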